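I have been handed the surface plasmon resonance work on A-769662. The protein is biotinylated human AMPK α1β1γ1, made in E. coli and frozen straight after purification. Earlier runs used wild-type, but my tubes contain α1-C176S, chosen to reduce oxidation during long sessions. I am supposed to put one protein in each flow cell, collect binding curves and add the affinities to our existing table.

I need to know whether both chip surfaces will present the same pocket. Bacterial wild-type autophosphorylates β1-Ser108 on something over half its molecules, stabilising the drug site. C176S stays functional but should lack that phosphate, so weaker binding could masquerade as damage from immobilisation. The evidence is slim, so I will blot both for pSer108 and total β1 first. Then I will treat both with CaMKK2 and MgATP until Ser108 and Thr172 phosphorylation plateau, repurify and immobilise them. These affinities will be listed separately from the old untreated values.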